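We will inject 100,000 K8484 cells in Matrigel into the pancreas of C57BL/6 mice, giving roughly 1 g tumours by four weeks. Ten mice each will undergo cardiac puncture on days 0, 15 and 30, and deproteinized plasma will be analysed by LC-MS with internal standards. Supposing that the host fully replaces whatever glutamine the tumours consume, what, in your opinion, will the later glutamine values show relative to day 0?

Plasma glutamine is a small pool that turns over rapidly. Muscle and other tissues release it, while the gut, kidneys, immune cells and any tumour remove it. LC-MS with internal standards measures the concentration left by that balance, so it does not report how quickly glutamine passes through the pool.

A 1 g tumour is roughly 4–5% of a mouse's body mass and could be an appreciable consumer. Under your assumption, however, each extra molecule removed is replaced. Cardiac puncture is terminal, so the time points compare different mice, but this mainly adds scatter, which ten animals per group will help average out. Sampling at the same time of day and in the same feeding state will keep the groups comparable.

I would therefore expect glutamine on days 15 and 30 to be about the same as on day 0, probably around 0.5–0.7 mM, with no progressive decline. That flat result would be fully compatible with substantial tumour consumption, which would take isotope tracing or arteriovenous measurements to quantify.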